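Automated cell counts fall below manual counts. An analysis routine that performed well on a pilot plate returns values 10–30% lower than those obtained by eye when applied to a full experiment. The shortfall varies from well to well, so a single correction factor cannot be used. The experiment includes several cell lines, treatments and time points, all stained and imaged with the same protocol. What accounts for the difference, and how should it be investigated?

The likeliest cause is that touching cells are being merged. A pilot usually covers a narrow range of densities, whereas different lines, treatments and time points vary in crowding, which would explain the uneven shortfall. Next most likely are size or shape filters rejecting unfamiliar nuclei, followed by a threshold that misses dim ones, since lines can stain differently under one protocol.

To distinguish these, overlay the outlines on about ten of the worst fields and a few good ones, and classify each miss. First confirm that both counts cover the same area and treat border cells alike. Then plot percentage shortfall against manual count, coloured by line and treatment.

One outline around several nuclei, with error rising with density, calls for watershed splitting or less smoothing. Unusually large, small or lobed nuclei that reappear when filters are disabled need wider limits. Faint nuclei with no outline need illumination correction and a lower or adaptive threshold. More than one fault may be present.

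Retune on images spanning the whole experiment, then validate on fresh fields counted blind, aiming for agreement within about 5% with no trend by treatment. If no single set of parameters works, try StarDist for crowded oval nuclei or Cellpose for irregular ones. Separate settings per cell line are defensible, but keep them identical between treated wells and their controls.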